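A cell lysate spun perfectly clear still holds DNA and RNA. That matters in anisotropy assays, which detect protein by the slowed tumbling of a fluorescent probe. Nucleic acids raise the reading too, probably by thickening the solution, so a sample without target can appear to contain some.

I met something similar in reading about single-cell labelling. Each cell is assigned whichever gene signature scores highest, but badly matched control genes shift each signature by a different amount, and one label can swallow several cell states. Both methods credit the property of interest with a contribution from elsewhere.

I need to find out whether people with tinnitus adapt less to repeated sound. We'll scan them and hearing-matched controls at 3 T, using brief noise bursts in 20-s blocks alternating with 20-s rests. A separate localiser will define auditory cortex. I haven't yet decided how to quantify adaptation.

The bursts arrive faster than the signal settles, which makes the late signal a sum of present responses and past after-effects. A sum can't tell me which term changed.

Where the lysate has nucleic acids and the signatures have their shifts, I have the undershoot following every burst. It barely touches the opening peak but piles up under the plateau. A modestly weaker undershoot in tinnitus would lift that plateau and give me exactly the result I'm looking for, with adaptation unchanged. Dividing by the peak wouldn't help. Nor can I digest this background away or swap its controls.

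I'll therefore take three values per person, as percent change from the 4 s before the block: transient at 4–6 s, sustained at 12–20 s and offset at 26–30 s. If offsets differ, I'll repeat the sustained comparison in subgroups matched on them. I'll also simulate our stimulus train without adaptation, varying only the undershoot, as a qualitative check. To argue for reduced adaptation, I'll need a higher plateau among people whose transients and offsets are comparable.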